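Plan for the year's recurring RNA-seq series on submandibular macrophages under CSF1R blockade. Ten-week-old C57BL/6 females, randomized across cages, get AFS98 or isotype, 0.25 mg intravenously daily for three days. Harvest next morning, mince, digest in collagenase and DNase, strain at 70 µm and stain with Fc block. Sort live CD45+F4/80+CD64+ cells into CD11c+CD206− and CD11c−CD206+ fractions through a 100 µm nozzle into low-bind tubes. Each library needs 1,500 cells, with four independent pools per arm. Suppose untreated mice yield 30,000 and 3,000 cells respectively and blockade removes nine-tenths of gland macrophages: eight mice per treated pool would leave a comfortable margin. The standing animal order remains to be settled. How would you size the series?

The scarcer fraction sets the size of each pool. If both populations fall by nine-tenths, eight mice give us 24,000 CD11c+ cells and 2,400 CD206+ cells. However, CD11c+ cells make up about 91% of the starting total, so the overall depletion figure mostly describes them. We could lose every CD206+ cell and still see roughly 90% depletion.

Let's follow a CD206+ macrophage through the three days. Such cells often sit in the interstitium near vessels, where intravenous antibody arrives early, and they can depend heavily on CSF1R for survival. Their CD11c+ neighbors are more closely associated with epithelium, with different exposure and local support. We have no reason to assume they die at equal rates, though labs report mixed results for the gland's CD206+ cells, with some finding them relatively spared and others markedly depleted. At 95% loss of CD206+ cells, eight mice yield 1,200, and at 99% they yield 240. Our margin disappears at about 94%.

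The survivors then face digestion and sorting. The wide nozzle and low-bind tubes are sensible, and ordinary handling losses are already included in the untreated yields, so we needn't subtract them twice. Cells deprived of survival signals may nevertheless be more fragile or lose some CD206, which makes recovered cells the number we need. AFS98 should not mask our gates, since we aren't staining for CSF1R.

I would hold the standing order until we have run one small pilot, roughly four treated and four isotype mice, through the exact protocol, counting sorted cells in each fraction. We would then size each arm's pools from a conservative CD206+ yield. For illustration, 60 cells per treated mouse would require at least 25 mice per pool, or 100 treated mice per series, while controls would need far fewer. I am unsure how severe the loss will be, but confident that the overall figure cannot justify committing to eight.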